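Call every bright cell a neutrophil, and you will misread an infected spleen. In healthy LysM-EGFP reporter mice, these immune cells outshine their relatives, the monocytes. During established Listeria infection, the two largely overlap, possibly because activation or maturity alters the reporter. A label's power to distinguish cells depends on the tissue's condition.

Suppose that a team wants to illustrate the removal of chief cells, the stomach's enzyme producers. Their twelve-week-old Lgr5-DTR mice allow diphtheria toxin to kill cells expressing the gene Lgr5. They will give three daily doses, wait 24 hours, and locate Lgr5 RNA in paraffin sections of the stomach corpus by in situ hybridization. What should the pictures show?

Again, an identifier from healthy tissue is being carried into a disturbed one. Injury corresponds to infection, and surviving gland cells to the misidentified monocytes. These survivors apparently turn up Lgr5, so the pictures may show ample signal and suggest that the killing failed.

Indeed, total Lgr5 RNA can be undiminished when chief cells have all but vanished. Laboratories disagree on this effect, so check for it with an independent label. Stain neighbouring sections for gastric intrinsic factor, a mouse chief cell protein, and count stained cells per gland. Their near-total disappearance from gland bases, compared with vehicle-treated mice, is the result to look for.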